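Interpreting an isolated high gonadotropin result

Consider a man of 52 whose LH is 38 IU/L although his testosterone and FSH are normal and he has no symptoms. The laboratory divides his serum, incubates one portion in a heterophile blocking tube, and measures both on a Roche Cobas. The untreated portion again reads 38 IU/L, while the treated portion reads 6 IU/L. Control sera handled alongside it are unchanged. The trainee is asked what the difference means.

The analyzer matters when reading such a pair. With Beckman Access/DxI LH, whose particles carry goat anti-mouse antibodies, blocking tubes can produce erratic false increases. These measurements come from a Cobas, which lacks that particle design, so the conventional interpretation applies.

The change is (6 − 38)/38, a fall of 84%. This far exceeds the threshold of 2.8 times the coefficient of variation when imprecision is a few percent. Report probable heterophile interference, withdraw the original value, and establish his LH by another method.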